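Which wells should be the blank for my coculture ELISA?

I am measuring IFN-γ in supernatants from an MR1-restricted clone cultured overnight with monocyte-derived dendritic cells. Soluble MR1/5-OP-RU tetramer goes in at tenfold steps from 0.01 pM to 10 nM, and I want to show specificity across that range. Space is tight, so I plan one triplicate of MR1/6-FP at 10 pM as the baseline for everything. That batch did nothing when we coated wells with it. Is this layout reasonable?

Make room for 6-FP at every concentration, even if it takes another plate. With dendritic cells in the well, this control can be quiet through most of a series and then induce IFN-γ at the concentrated end. Your 10 pM triplicate could easily miss that, making the upper doses look more specific than they are. The coating test cannot settle it either, because it leaves out the cells that take up the reagent.

For baseline, use supernatant from dendritic cells plus clone with no tetramer. Run the two tetramer series on the same dendritic cell preparation, convert absorbance to cytokine concentration, and draw both curves against that baseline. Note the first dose at which 6-FP reproducibly lifts off, and don't force an EC50 onto a tail with no plateau.

For later experiments, stay below that dose and on the rising part of the 5-OP-RU curve. Its midpoint is likely to be around 1 pM or somewhat lower.

You may see no lift, as the evidence comes from a single clone. If you do, the reason is still open, with trace agonist, increased surface MR1 and innate stimulation by contaminants all untested. Start with wells lacking dendritic cells and with anti-MR1 versus isotype at several doses.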